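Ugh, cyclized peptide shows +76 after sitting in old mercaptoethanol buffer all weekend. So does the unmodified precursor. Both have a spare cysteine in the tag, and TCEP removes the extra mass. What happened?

The spare cysteine in your tag almost certainly formed a mixed disulfide with mercaptoethanol, and your peptide should be fine. That adds exactly the 76 Da you saw, reverses with TCEP and explains why the precursor did it too. Addition to a dehydrated residue would give 78 Da and survive reduction. Mercaptoethanol oxidizes in air, so old buffer ends up capping cysteines.

To recover the batch, add 2 to 5 mM TCEP for 30 minutes at room temperature near pH 7, desalt into fresh buffer and recheck the mass. Use a neutralized stock, since TCEP hydrochloride is very acidic. If the old buffer contained several millimolar mercaptoethanol, exchange it first so its disulfide doesn't consume your TCEP. If you're about to cleave off the tag, you can simply carry on, as the adduct will leave with it.

For future weekends, freeze aliquots in mildly acidic, thiol-free buffer or store the peptide lyophilized.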